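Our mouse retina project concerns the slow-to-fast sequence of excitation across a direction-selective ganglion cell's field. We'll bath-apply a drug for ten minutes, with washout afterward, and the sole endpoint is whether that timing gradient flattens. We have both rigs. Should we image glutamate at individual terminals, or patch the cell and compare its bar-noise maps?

Best answer: Patching does lump many inputs together, and lumping can erase the very differences under study. That would matter if you were searching for every source of direction selectivity. Models show that inputs with the same kinetics can produce it through differing sizes, orientations or surrounds, which disappear into the summed response. Such a search calls for mapping each input in space and time.

But the trouble arises only when the property you want is lost in the sum. Your endpoint is a kinetic gradient, and that survives: slow responses on one side and fast ones on the other tilt the map.

So patch the cell. Present roughly 20 µm bars perpendicular to the preferred axis, record until split-half maps agree, and compare tilt before, during and after the drug.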